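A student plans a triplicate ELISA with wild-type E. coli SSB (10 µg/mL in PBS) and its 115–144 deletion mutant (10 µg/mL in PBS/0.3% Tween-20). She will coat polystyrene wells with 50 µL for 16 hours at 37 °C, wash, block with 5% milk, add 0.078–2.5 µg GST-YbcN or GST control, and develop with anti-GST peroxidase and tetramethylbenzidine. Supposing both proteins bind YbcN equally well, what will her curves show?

The colour reports peroxidase retained through GST, so it depends on how much SSB coats the well as well as on how tightly YbcN binds. An uncoated, milk-blocked well would look just like one coated with a non-binding mutant.

The deletion itself might alter adsorption, but removing 30 residues from the flexible linker leaves the folded core intact and would probably have a modest effect. The buffer difference is far larger. Tween-20 at 0.3% is about 3 mg/mL, roughly 300 times the protein by mass and well above its critical micelle concentration. It rapidly occupies polystyrene and suppresses passive protein adsorption, which is why it is used in wash buffers. Sixteen hours of incubation will not rescue coating while the detergent remains, and the GST control cannot reveal the failure.

Wild-type SSB should therefore give a rising, possibly saturating curve, while the mutant gives a much lower, probably nearly flat curve close to GST background, despite equal binding. This would falsely suggest that residues 115–144 are required. She should coat both proteins in detergent-free PBS, using a detergent-free mutant preparation or removing the Tween first, and confirm comparable coating with an antibody against a shared SSB region. The curves should then roughly coincide.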